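A worm biologist would naturally assume that L-glucose does nothing beyond raising osmolarity, since this mirror-image sugar isn't metabolised. I read that it can trigger the same response as ordinary glucose, so using it as the only control erases part of a real effect.

RNA interference has a similar trap. A non-targeting RNA can lower reporter expression, possibly through a chance match to a host gene, and hits that lower it equally then seem innocent. Both controls do some of what they were assumed not to do.

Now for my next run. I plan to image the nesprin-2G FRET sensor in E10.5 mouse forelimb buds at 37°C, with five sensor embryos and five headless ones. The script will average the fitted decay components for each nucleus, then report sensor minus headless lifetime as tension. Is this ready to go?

My only baseline is also a near-copy presumed inactive, so anything it shares with the signal disappears. Headless nesprin is my L-glucose. In limb buds it can read longer than the loaded sensor, for reasons unproven, and my script would print negative tension.

I need to verify that baseline first. I'll compare the raw means, inspect localisation, and see whether headless lifetimes stay level between regions. I'll add donor-only embryos, which should read longest, and inhibit Rho-kinase, which should shorten the sensor's lifetime against vehicle. The averaging must go too, because the fast component is probably autofluorescence. I'll fix its lifetime from the whole field, report only the slower component, and compare the sensor with itself across treatments.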